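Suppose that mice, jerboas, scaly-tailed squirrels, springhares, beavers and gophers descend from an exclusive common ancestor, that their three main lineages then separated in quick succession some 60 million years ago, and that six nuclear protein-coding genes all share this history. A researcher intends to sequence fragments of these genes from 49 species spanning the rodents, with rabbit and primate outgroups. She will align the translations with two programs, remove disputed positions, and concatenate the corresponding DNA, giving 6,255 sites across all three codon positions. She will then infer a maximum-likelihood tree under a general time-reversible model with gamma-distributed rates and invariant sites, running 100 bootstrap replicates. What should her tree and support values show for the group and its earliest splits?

The two parts of your question depend on different branches. Support for the whole group comes from changes accumulated along its ancestral stem. Support for the order of its earliest splits comes only from the brief interval between them. Since all six genes share one history, concatenation is appropriate, and the issue is how much signal each branch retains.

I would consider whether repeated substitutions at third codon positions could manufacture support for the group. These make up about 2,085 sites, and the mouse-like rodents evolve quickly. But nuclear third positions at this depth generally retain useful signal, 49 species break up many long branches, and the model allows for multiple hits and unequal rates. To create the grouping, convergence would have to act consistently across lineages as different as mice, springhares and beavers. That is unlikely, and on your premise the group is real anyway. Repeating the analysis without third positions is a reasonable check, though some support will be lost simply through having fewer sites.

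The short internal branch is more vulnerable. At a rough rate of 0.002 to 0.003 substitutions per site per million years, a one-million-year interval would leave about 10 to 20 changes in the whole alignment. Some would be overwritten during the following 60 million years, and chance parallel changes would supply comparable support for the alternatives. Even modest compositional bias could tip that contest.

She should therefore recover the mouse-related clade, probably with high bootstrap support unless its own stem was also very short. Its three lineages should each be well supported: mice with jerboas, scaly-tailed squirrels with springhares, and beavers with gophers. Her best tree will show one of the three possible branching orders, but probably with weak or moderate support, roughly 40 to 70%, and that order may change with the model or sites used. She should report the clade as supported and its earliest splits as unresolved.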